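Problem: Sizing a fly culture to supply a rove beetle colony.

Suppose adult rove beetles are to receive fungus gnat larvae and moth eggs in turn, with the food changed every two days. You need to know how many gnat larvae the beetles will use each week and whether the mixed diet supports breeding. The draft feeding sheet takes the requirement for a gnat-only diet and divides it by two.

Possible fault: The sheet assumes that egg meals leave the appetite for gnats unchanged. Adults of the bug Orius majusculus, switched every two days between Ephestia eggs and young caterpillars, remove only around a third as many caterpillars per prey period as on caterpillars alone. That figure cannot be assumed for beetles, or for two foods of similar quality.

Check: Put the same surplus of gnat larvae in gnat-only, alternating and beetle-free containers for two or three cycles. Gnat-only losses should clearly exceed beetle-free losses. Subtract that background, express removal per living beetle per gnat period, and divide the alternating rate by the gnat-only rate. The ratio is approximate because larvae can vanish uneaten.

Control: Alternate eggs with no prey, beginning half the containers on each phase. If these beetles survive and breed as well as those on the mixed diet, gnats bring no detectable benefit.

Action: Keep gnat-only demand as the worst case. Leave the sheet alone if the ratio is close to 1, and scale its gnat estimate by the ratio if it is much lower.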